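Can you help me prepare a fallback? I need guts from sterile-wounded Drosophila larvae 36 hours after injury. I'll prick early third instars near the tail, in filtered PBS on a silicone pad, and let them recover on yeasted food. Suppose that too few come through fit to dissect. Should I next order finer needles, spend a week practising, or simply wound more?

All three options still involve piercing a pressurized body in the same surroundings. Once such a body is open, its own pressure can do damage that the needle never did. In PBS, these larvae regularly push gut and fat body out through the wound, so that is the first loss I would suspect. It isn't mainly a matter of skill, and you could spend the week, buy the needles and still be ruining guts.

Change the liquid first. Mineral oil keeps the organs inside, a practical observation whose cause is unknown. Cover the larvae with 50 µL on a stack of roughly eight parafilm sheets, and enter abdominal segment 7 or 8 from the side. Chill them and their controls on ice, still in oil, for ten minutes before feeding. Count and discard those with protrusions. If there are many, check oil coverage first and needle depth second.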